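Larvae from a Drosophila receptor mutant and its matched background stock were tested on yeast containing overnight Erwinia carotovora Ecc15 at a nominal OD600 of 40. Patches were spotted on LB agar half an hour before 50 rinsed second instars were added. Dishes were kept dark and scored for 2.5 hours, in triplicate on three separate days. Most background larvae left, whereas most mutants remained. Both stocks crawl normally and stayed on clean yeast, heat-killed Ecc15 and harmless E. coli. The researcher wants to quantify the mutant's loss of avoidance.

The usual approach reads the fraction of larvae off the food as avoidance, and its weakness is that staying can mean either no response or no stimulus. The second possibility arises when stationary-phase Ecc15 sits on plain agar or agarose, where it apparently cannot resume the metabolism needed to make its cue, even in yeast paste. These patches, however, had half an hour on LB agar, and the background stock left them. The stimulus was present, so the ordinary analysis applies and no new plates are needed.

The calculation follows from how the counts are generated.

1. At time t, each of the N larvae on a dish is either on the food or off it. If n(t) are off, the departure fraction is f(t) = n(t) ÷ N, with N = 50 here.
2. Larvae on one dish share a patch, and dishes on one day share a preparation. Average the three dishes for each genotype, food and day, and treat the days as the independent repeats.
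3. Some larvae wander even from acceptable food. Remove this baseline within each genotype and day by calculating A(t) = mean f(t) on live Ecc15 − mean f(t) on clean yeast.
4. Both genotypes faced the same stimulus, so the loss of response is D(t) = A(t) for the background − A(t) for the mutant. A positive value means that the mutant avoids the food less.
5. Successive counts follow the same animals and are not independent. Plot the whole time course, but summarize one endpoint, such as 2.5 hours. Report the three daily values of D, their mean and their standard deviation s. An approximate 95% confidence interval is the mean ± 4.30 × s ÷ √3.

Normal crawling argues against a simple movement defect, and the control foods tie departure to live Ecc15. The researcher can report reduced avoidance in the mutant at this dose over this period.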